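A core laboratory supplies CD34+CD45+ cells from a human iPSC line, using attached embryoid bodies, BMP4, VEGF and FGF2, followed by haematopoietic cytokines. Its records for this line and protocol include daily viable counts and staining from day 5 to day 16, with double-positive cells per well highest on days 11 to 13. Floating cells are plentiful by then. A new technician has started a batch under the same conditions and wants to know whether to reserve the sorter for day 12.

The customary choice is to sort around day 12, when floating cells are plentiful, and its weakness is that neither the date nor the crowding identifies a progenitor. To see when that matters, consider how the count arises. Cells enter the double-positive pool as they emerge and leave it as they mature. Tomorrow's pool equals today's, plus new and divided cells, minus those that mature or die. Maturing cells stay in the well, so total numbers can climb while the pool empties.

That becomes a problem when a date is borrowed from another system. In attached dog embryoid bodies, for example, the pool is most evident on days 6–7 and can be empty by day 9, so a human schedule misses it.

Here, nothing is borrowed. The quantity to maximise is viable cells per well multiplied by the double-positive fraction, and the laboratory has measured it daily for this very line and protocol. Day 12 lies in the middle of its peak. The technician should reserve day 12 and sort live, single CD34+CD45+ cells as normal.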